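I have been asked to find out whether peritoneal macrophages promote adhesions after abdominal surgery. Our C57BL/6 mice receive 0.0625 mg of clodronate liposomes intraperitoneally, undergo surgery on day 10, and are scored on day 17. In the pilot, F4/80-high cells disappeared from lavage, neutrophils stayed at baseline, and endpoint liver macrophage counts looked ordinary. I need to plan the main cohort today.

A rushed conclusion would credit the cavity with an effect that could come from liver or omentum. Our dose limits inflammation, but liposomes still travel through lymph into blood and kill most Kupffer cells within a day. Monocytes refill the liver, so those ordinary counts cannot reassure me.

I will collect lavage, liver and omentum from treated and control mice at 24 hours, day 10 and day 17. The first harvest matters most, because it precedes refilling. I will gate Kupffer cells as F4/80-high and CD11b-intermediate, count them, and only then examine TIM4. A normal total with a smaller TIM4-positive share means replacement. The omentum may be partly depleted too, so I will compare TIM4 there within CD102 subsets.

To test the cavity's role, I will return 100,000–200,000 purified congenic cavity macrophages on day 8 and ask whether adhesion scores return to control levels. I must locate the donor cells, since they can enter the omentum. Without that test, I can only report an effect of depletion across several tissues.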